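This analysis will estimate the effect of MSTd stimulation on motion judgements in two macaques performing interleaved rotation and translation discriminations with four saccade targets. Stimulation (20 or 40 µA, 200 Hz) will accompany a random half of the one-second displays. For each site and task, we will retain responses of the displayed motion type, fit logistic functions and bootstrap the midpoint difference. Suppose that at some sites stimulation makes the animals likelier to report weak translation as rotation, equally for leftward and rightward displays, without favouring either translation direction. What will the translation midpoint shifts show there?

I start with what the midpoint responds to. It is the signed motion strength at which leftward and rightward reports are equally likely, among trials answered as translation. Moving it requires a change in the balance between those two reports.

Could discarding the rotation answers change that balance? Stimulation influences which trials survive, so the worry is reasonable. But if it diverts the same fraction of would-be leftward and rightward answers at a given strength, that fraction cancels. An illustrative 60 rightward and 40 leftward reports become 42 and 28 after a 30% loss, which is still 60% rightward. This holds even if losses are greatest for the weakest motion, or the animal has a standing side bias. A shift of consequence needs one direction's answers to be lost preferentially, which the supposition excludes.

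I also wonder whether the diverted trials would be those on which the animal was least certain. Removing them could steepen the retained curve, but symmetric steepening leaves its centre in place. A substantial baseline bias or a poor logistic fit could turn this into a small offset, though I would not expect a sizeable one. The more tangible cost is having fewer trials near the midpoint, where they are most informative.

If stimulation did nothing at all, I would see the same centred curves. The two cases would be distinguished by the frequency of rotation answers, which this fit leaves out.

So I expect translation midpoint shifts scattered around zero at those sites, with somewhat wider bootstrap intervals and significant shifts at about the chance rate. That correctly reports the absence of a left–right bias. To capture the effect stimulation does have there, I would also compare the proportion of rotation reports on stimulated and unstimulated translation trials at each motion strength.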